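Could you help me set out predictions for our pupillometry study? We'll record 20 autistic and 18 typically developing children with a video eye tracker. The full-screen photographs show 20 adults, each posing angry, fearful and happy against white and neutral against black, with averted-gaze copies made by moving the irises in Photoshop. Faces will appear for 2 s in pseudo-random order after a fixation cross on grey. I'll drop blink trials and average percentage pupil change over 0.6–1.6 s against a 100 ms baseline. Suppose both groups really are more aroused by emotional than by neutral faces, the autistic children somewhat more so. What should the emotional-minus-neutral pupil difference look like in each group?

Your emotional faces are on white and your neutral faces are on black, so expression is completely confounded with screen brightness. Coming from grey, the white images will constrict the pupil, while the black ones will let it dilate or at least constrict much less. The light reflex starts within roughly 0.2–0.3 s and is strong throughout your 0.6–1.6 s window. With full-screen images it could shift diameter by tens of percent, as a rough estimate, whereas emotional arousal typically adds only a few percent.

The emotional-minus-neutral difference should therefore be clearly negative in both groups, even though both are more aroused by the emotional faces. Extra arousal might make it slightly less negative in the autistic children, but a modest group difference in the light reflex could mimic, hide or reverse that. Baseline correction and random ordering won't help, because the brightness change arrives with the face, and you cannot reliably adjust it away when no neutral face appears on white.

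Before recording, put every face on the same grey background, match mean luminance across expressions and to the fixation screen, and check the display with a photometer. Scrambled versions of the images would give a useful estimate of any remaining light response. With those changes, you can predict a small positive difference in both groups, somewhat larger in the autistic children.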